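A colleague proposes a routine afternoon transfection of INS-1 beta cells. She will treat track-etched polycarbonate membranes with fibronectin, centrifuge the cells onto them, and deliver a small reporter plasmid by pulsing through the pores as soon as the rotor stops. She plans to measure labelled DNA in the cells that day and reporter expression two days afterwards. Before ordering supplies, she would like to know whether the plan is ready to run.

One change is essential: the fibronectin should give way to alumina. A spin plus an adhesion protein sounds sufficient, but on this timescale INS-1 cells receive about as little plasmid on fibronectin as on bare or polyvinylpyrrolidone (PVP)-coated polycarbonate. An alumina surface makes delivery dramatically better. A closer seal over the pores is one possible explanation, though it has not been demonstrated.

She should buy PVP-coated membranes with 200 nm pores and roughly 0.6% porosity, and have about 12 nm of alumina grown on them by atomic layer deposition at 90 °C. After a one-minute spin at 200g, each membrane goes onto plasmid at 0.2 mg/ml in Milli-Q water. The pulses should be 28 V and 200 µs, at 40 Hz, in two trains of 40 seconds across a 0.5 mm electrode gap.

Fibronectin remains reasonable in working protocols that culture cells on it for hours, but she cannot assume that adding a wait would rescue hers. Her 48-hour readout should also include a cell count, because the procedure reduces cell numbers. The plan should go ahead on alumina-coated membranes.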